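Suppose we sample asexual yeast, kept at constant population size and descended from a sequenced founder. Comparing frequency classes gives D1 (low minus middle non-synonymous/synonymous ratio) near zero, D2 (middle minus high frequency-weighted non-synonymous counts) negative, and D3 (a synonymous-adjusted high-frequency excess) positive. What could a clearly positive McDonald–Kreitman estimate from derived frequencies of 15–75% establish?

Model answer: Mistaken ancestral states are the obvious worry, but the founder's sequence settles them.

The window also excludes observations by a property that may track their kind, which can leave a biased reference. Where sweeps fix many weakly deleterious mutations, the variants above 75% reveal that leniency, and omitting them inflates adaptation.

This needs a plentiful supply of such mutations, which would make D1 clearly positive. Here D1 is near zero, and with negative D2 and positive D3 it indicates clonal interference. Competing beneficial mutations linger at high frequency, and including them would lower the estimate by treating adaptation as background.

The 15–75% window is therefore appropriate. Report its estimate and counts as evidence of adaptive substitution.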